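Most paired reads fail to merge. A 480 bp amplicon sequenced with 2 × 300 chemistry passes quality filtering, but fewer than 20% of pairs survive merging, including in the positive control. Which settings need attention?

Check your truncation lengths first, since failure in the positive control suggests you are trimming away the overlap. Untrimmed reads overlap by 120 bp on a 480 bp amplicon, but cutting both to 240 leaves nothing. The retained lengths should total at least the amplicon length plus 20 bp, so try 280 forward and 230 reverse. If the 480 includes primers you have already removed, subtract each primer's length from its read's setting.

If the reads are long enough, check the overlap limits. A minimum of 12 to 20 bp is sensible, and any maximum should accommodate the full overlap. In FLASH, raise the default maximum of 65 to about 150.

Next, look at mismatches, because reads can pass filtering with poor tails. DADA2 allows none by default, so try maxMismatch = 1. In VSEARCH, try raising fastq_maxdiffs to 20, then filter merged reads at one expected error.

To distinguish these quickly, run 10,000 untruncated control pairs through VSEARCH and read its failure summary. Good merging implicates your trimming or original merger settings, while too many differences indicates poor tails. If it finds no overlap, map the pairs to the control's reference to check the true insert length. If the reverse reads are beyond rescue, analyse the forward reads alone, accepting lower resolution.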